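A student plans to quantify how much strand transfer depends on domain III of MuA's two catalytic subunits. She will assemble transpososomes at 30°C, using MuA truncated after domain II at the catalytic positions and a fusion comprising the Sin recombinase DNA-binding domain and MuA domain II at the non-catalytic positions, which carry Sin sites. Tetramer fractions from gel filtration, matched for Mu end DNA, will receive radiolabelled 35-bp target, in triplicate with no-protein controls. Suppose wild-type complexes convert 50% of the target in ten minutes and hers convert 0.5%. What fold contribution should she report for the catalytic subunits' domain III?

Let's draw the four subunits and mark what changes. At the catalytic positions, we remove domain III as intended. At the other two, we put the Sin DNA-binding domain joined to MuA domain II. That fusion is there to position the subunits, but it also has no domain III. So we are comparing a tetramer with four copies against one with none, while also replacing two DNA-binding regions and their sites.

Could those extra changes matter? They would have to be nearly harmless for us to assign the whole defect to the catalytic pair. Yet the non-catalytic subunits help hold the transpososome together, and their domain III contributes to assembly and stability. The Sin substitution might be well tolerated, but we can't assume that of the deletion too. If the altered partners alone cost tenfold, an apparent hundredfold effect becomes tenfold.

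Does the handling protect us? Gel filtration selects particles of about the right size, and matching Mu end DNA equalises DNA input. Neither shows that equal fractions are properly folded around the ends or still intact after dilution and incubation. The no-protein control only measures background from the DNA, label and buffer.

The raw ratio is 50/0.5, or 100. Allowing for target depletion with a simple first-order model gives roughly 140, although one time point can't establish that model. Both numbers describe the whole redesigned complex.

So she should report 100-fold less product at ten minutes than wild type, and no fold contribution for the catalytic subunits' domain III yet. To get that, we need complexes with the same Sin fusion and hybrid DNA, carrying either full-length or truncated MuA at the catalytic positions, compared by initial rates with tetramer integrity checked. Ideally, we would use a fusion that retains domain III in both, so that only the catalytic pair's copies are ever missing.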